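How blocked is a blocked pathway? Physiologists use a standard drug cocktail to silence rod and cone signals in isolated mouse retina. Yet the circuit that reports darkness can keep working weakly, probably because one receptor type is incompletely inhibited, and its output may be credited to another light sensor. Whenever a reduction is taken for a removal, the remainder invites the wrong explanation.

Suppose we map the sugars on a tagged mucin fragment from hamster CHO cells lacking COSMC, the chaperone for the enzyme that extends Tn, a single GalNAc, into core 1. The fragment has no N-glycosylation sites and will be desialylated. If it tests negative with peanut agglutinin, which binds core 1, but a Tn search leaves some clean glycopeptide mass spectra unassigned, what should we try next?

Here too, the machinery has been hindered but left in place, and such machinery often retains some output. Losing COSMC corresponds to adding the cocktail, and the synthase, C1GALT1, to the receptor that escapes. A little enzyme may fold without help, although that is untested. Dismissing the unmatched spectra would then make the fragment seem more uniform than it is.

In human COSMC knockouts, mass spectrometry can find minor core 1 even when the peanut agglutinin ELISA is negative. Laboratories' results are mixed, so treat this as a suspicion to check in hamster cells. Search again with both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine. Real candidates should lie 162.0528 Da above their all-Tn forms and yield an ion at m/z 366.140. Whereas the retina calls for another drug, the remedy here is genetic: if core 1 must be absent, knock out C1GALT1 and verify the product.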